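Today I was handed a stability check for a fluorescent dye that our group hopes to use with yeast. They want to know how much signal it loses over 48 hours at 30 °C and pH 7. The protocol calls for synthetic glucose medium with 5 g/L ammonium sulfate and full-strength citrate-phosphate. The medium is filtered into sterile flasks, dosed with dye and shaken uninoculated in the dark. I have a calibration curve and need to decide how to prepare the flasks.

Ammonium medium, neutral pH and two days without titration make me stop and think. In a growing yeast culture, ammonium assimilation would release acid, and this much buffer would hold the pH at the expense of growth. Even about 35 mM citrate-phosphate brings a long lag at pH 7. For such a culture I would supply 2.5 g/L each of ammonium sulfate and urea, so that their effects largely cancel, and cut the buffer to one-tenth strength.

These flasks are uninoculated, though. Nothing will consume the ammonium, so there is no metabolic acid to offset, and there are no cells for the buffer to delay. Urea would only be another ingredient in the dye's surroundings.

I will follow the protocol as written. I will confirm pH 7 in the complete medium, filter it, and set up replicate flasks with a dye-free blank. At each sampling time I will subtract the blank and divide by the blank-corrected starting signal. That gives the fraction of signal remaining in this medium, which is what I was asked for.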